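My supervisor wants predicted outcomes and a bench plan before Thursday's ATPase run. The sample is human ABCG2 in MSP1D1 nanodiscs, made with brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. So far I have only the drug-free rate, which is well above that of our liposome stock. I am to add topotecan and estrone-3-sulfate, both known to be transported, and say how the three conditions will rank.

I should predict estrone-3-sulfate highest, no drug in the middle, and topotecan lowest. Both drugs stimulate in liposomes, but copying that expectation would give me the wrong sign for topotecan. Assuming the discs are already at top speed would make me wrong about both.

My working equation is v = (1 − f) × v_empty + f × v_loaded, where f is the proportion cycling with drug aboard. The topotecan cycle beats the sluggish empty cycle in liposomes but loses to the quick one in discs. The estrone-3-sulfate cycle beats both. Hydrolysis needs the nucleotide-binding domains to meet, which narrows the drug pocket, and the larger topotecan probably delays that movement.

Here is what I'll do.

1. I'll record the ranking as specific to these compounds in this disc recipe.
2. I'll assay solvent alone, each substrate at 50 µM, and Ko143 as the inhibitor control, all from one batch. Estrone-3-sulfate doubles as my known stimulator. Reactions will contain 2 mM ATP and 10 mM MgCl₂ at 37 °C, and I'll use the initial slopes.
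3. I'll get effect sizes from dilution series and reconstitute again to see whether the order holds.
4. I'll repeat everything in proteoliposomes, tabulating specific activities next to ratios. Topotecan's lowered disc rate could still be greater than its raised liposome rate.
5. I'll require direct uptake data before assigning or changing any substrate label. Displacing a labeled probe would not prove movement. Nor will I read flux from hydrolysis, when each molecule pumped can cost around twenty ATP.

I should tell my supervisor that the basis for this prediction is thin, which makes the second reconstitution important. Closure speed is inferred, and bulk is no proven guide for other drugs. Our liposomes contain cholesterol instead of the hemisuccinate, so I can't blame the scaffold alone. I also won't extend the reasoning automatically to ABCB1, which can keep hydrolyzing with inhibitors bound.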